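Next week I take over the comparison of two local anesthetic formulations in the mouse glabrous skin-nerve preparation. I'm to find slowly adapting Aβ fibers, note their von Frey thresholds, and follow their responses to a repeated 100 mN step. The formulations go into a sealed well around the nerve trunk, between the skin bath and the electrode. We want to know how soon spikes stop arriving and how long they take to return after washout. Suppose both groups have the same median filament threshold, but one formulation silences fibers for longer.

The sealed well is what matters here: the drug reaches a stretch of axon and never touches the endings in the skin. Equal filament medians would trouble me if I were treating those endings, seeing fewer spikes, and claiming that the force needed to start a response was unchanged. Here the endings sit in plain buffer throughout, and I'm timing whether their spikes get past a block. The filament values just describe the fibers I picked, so the usual filaments and force steps will do.

This is how I'll run it.

1. I'll superfuse the skin with oxygenated buffer at 32 ± 0.5°C and pH 7.45 ± 0.05, with the nerve led through the well as usual.
2. I'll find one receptive field with the blunt glass probe, accepting a fiber if it conducts faster than 10 m/s and sustains its discharge under pressure.
3. After 2 minutes of baseline, I'll work upward through the filaments and note the first that excites it.
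4. I'll position the stimulator and give a 10-second, 100 mN step, repeating it with 1-minute rests to establish the starting response.
5. I'll fill the well with the assigned, coded formulation, start the clock, and continue the steps. Onset will be the time of the first step from which no spikes reach the electrode.
6. After a fixed exposure, I'll rinse the well and keep stimulating. Recovery time will run from the rinse to the first step that yields spikes again.
7. I'll use a fresh preparation for each application and compare onset and recovery times between formulations.

The filament medians will go in the description of the sample. If one formulation keeps fibers silent for longer, I'll report that it gives a longer conduction block and state the difference in minutes.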